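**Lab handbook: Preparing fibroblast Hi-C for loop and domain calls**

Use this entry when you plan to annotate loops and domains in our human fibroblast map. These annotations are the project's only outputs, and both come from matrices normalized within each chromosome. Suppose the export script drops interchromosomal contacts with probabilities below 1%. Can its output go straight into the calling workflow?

1. Keep the export filter. Losing rare interchromosomal contacts distorts radial positions when 3D populations are rebuilt from simulated fibroblast Hi-C alone, because those contacts jointly constrain placement. Loop and domain calls never use them, so dropping them here is harmless.

2. Normalize each chromosome's matrix as usual. Only contacts within that chromosome enter the calculation, so the filter cannot alter the normalized values.

3. Run both callers with their standard settings. Their inputs are identical with or without the filter, so proceed with the existing export.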